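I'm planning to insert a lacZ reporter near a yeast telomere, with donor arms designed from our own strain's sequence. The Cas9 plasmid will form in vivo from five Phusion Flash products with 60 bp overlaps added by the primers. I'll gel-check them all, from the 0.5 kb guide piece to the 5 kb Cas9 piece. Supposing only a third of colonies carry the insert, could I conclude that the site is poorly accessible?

Best answer: Mismatched donor arms would be the first suspicion for many, but you've designed yours from the right genome. The weaker link is using apparent size to say what a molecule is, since anything else running there inherits the expected name. On nonreducing leaf blots, background that is probably on the abundant protein Rubisco can pass for a complex of the target. Its mechanism is unknown, but the error of inference carries over.

A Cas9 piece short of one overlap would still look like 5 kb. Cells could build a selectable plasmid without it, and you'd blame chromatin for colonies that never had the nuclease.

So you couldn't conclude that yet. Even a very accurate enzyme may leave long products with incomplete ends, which on limited evidence hurts assembly more than miscopied bases. Dilute each purified fragment and re-amplify with 20-base primers at the very tips, running water and an assembled plasmid as controls. If only the plasmid amplifies, trade some fidelity for better ends: remake the piece with PrimeSTAR GXL and retest. Before interpreting the edited fraction, run PCR across every plasmid junction in unedited colonies to see whether Cas9 and the guide were there.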